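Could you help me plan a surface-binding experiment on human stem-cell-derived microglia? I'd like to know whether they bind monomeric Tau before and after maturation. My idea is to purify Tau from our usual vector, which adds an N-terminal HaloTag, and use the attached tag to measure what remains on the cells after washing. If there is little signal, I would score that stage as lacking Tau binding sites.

I would start with HaloTag at the C-terminus. On SH-SY5Y neuroblastoma cells, another bulky tag, APEX2, can abolish monomeric human Tau's binding when placed at the N-terminus, far along the chain from the heparin-binding repeats. C-terminal APEX2 gives dose-dependent binding. Your tag and cells may behave differently, so this is a risk to test, but it could make a binding stage look negative.

At each maturation stage, treat parallel wells with the fusion, untagged Tau or free HaloTag at roughly 200 nM. Leave them for 30 minutes at 4 °C and wash with cold buffer. Blot for Tau and the tag, including the input proteins and untreated microglia. You need the blot because your tag readout can't see untagged Tau.

If the fusion lags far behind untagged Tau, confirm that it is intact, then try another position or a smaller tag. If both are undetectable, run the assay on known Tau-binding cells, such as SH-SY5Y, before calling that stage negative. Adopt the HaloTag readout once the fusion tracks untagged Tau and binds above free tag.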